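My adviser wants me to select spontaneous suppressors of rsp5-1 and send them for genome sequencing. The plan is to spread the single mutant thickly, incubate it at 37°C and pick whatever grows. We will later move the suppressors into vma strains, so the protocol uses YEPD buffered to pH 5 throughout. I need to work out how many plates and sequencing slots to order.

An order based on a few rare colonies per plate would be wrong, because I should expect a lawn. This medium itself lets rsp5-1 grow at 37°C, just as it does glc7-12. Adding a vma deletion makes growth very poor again, but selecting in that strain would ask a different question. I will select on unbuffered YEPD instead. Since the evidence is limited, I will first spot the parent and wild type on both media at 25°C and 37°C, and book sequencing only once I have a condition that stops the parent.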